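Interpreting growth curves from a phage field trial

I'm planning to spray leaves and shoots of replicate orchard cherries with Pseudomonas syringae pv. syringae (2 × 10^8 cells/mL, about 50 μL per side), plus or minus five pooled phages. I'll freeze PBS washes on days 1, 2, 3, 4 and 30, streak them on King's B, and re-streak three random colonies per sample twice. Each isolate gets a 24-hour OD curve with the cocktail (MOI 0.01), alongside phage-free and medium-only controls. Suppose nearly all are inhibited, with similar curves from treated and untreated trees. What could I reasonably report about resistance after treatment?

You could report that nearly all recovered isolates remained susceptible to the cocktail in vitro, with no detectable increase in resistance on treated trees over the 30 days sampled.

King's B also grows resident orchard bacteria, so some picks might not be Pss, particularly by day 30. However, phages generally have narrow host ranges, and an unrelated resident would grow through the cocktail and look resistant. Misidentification would therefore tend to inflate apparent resistance, and you found almost none. Inhibition itself indicates that the isolates are Pss or close relatives, as expected after applying about 10^7 cells per side. The phage-free controls show that the isolates otherwise grow, and the similar curves from untreated trees give you the baseline susceptibility.

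State the number inhibited out of the number tested for each treatment and day. With three colonies per sample and pooled phages, the supported wording is that resistance to the cocktail did not become common among the bacteria recovered after treatment.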